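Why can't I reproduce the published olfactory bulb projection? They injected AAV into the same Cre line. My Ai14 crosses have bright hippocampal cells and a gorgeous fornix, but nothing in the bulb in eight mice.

My best bet is that Ai14 isn't showing you those axons. A reporter cross can light up cell bodies and a dense tract yet miss another pathway entirely, probably because thin, scattered fibers need stronger labeling. Your fornix therefore doesn't show that bulb axons would be visible, and more crosses would share the same limitation.

First, stain spare bulb sections with anti-RFP and a far-red secondary, then take confocal stacks at 20x to 40x, concentrating on the granule cell layer. Set exposure on the bulb itself and include a Cre-negative control. Sagittal sections that retain the olfactory peduncle help you see whether fibers reach the anterior olfactory nucleus and stop.

Even if staining shows nothing, the decisive experiment is to repeat their injection on one side in three or four Cre-positive mice and a Cre-negative littermate, matching serotype, titer, volume, coordinates, age and survival time, usually three to four weeks. A strongly expressing Cre-dependent GFP virus in your Ai14 crosses lets you compare both labels in one brain. Search serial sections of the bulb even if the peduncle looks empty, and try a larger injection before trusting a negative.

The cross and the virus may also label different cells. Ai14 permanently marks cells that expressed enough Cre at any point in their history, whereas the AAV reports Cre at the injection site at that age. Check whether your red cells include ventral CA1 and adjacent subiculum, the main hippocampal sources of bulb input. Green bulb axons with many green-only somata suggest different populations, while uniformly double-labeled somata point to sensitivity.

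The other possibility is that the published axons came from unintended cells, through spread into nearby entorhinal or amygdalar areas, or Cre-independent expression at high titer. Look at their injection images and controls, and confirm that the vector was Cre-dependent.

If your injections are also negative, inject retrograde CTB into the bulb to see whether the hippocampal cells projecting there are tdTomato-positive, and ask the authors about their exact mouse stock.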